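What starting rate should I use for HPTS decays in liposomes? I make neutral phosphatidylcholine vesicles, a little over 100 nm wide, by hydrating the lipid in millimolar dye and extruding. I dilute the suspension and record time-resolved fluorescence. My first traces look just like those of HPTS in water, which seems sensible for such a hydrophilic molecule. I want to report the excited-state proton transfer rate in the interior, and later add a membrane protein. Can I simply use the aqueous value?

Remove the external dye by gel filtration shortly before you measure. Dilution leaves most of your HPTS outside the vesicles, where it dominates the signal. Once it is gone, expect a rate near 5 ns⁻¹. Borrowing the aqueous 9 ns⁻¹ could put you almost twofold too high.

The likely reason is contact with the membrane. Only a small share of the interior volume is interfacial, but that tells you little unless the dye is evenly distributed. Inner-leaflet lipid, at tens of millimolar, greatly outnumbers the enclosed dye.

After the column, work through these steps.

1. Excite near 400 nm and collect the protonated form's emission at 440–470 nm. Use mildly acidic buffer, because the trapped dye's pKa is around 7 and alkaline conditions leave little of that form.
2. Fit the early decay with the instrument response included. Begin at 5 ns⁻¹ (200 ps) and allow 2–12 ns⁻¹. Call the answer an effective rate, as it may blend free and membrane-associated dye.
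3. Analyze the recombination tail on its own. Calculate p(t) ∝ I(t)exp(t/τ), taking τ ≈ 5.5 ns. The late log-log slope is roughly −d/2 for diffusion in d dimensions, though buffer scavenging can alter it.
4. Run free dye, unfiltered vesicles and filtered vesicles in identical buffer at the same pH. Only the filtered sample should lag clearly. If it does not, look for leakage or column carryover first.
5. When you add protein, compare against loaded, protein-free vesicles. For surface proton transfer, switch to a lipid-tethered derivative, since trapped HPTS can miss interfacial changes entirely.

The suggested rate rests on limited evidence, so remeasure for your buffer and lipids, especially anionic ones, which should repel the dye. Binding is also only an inference. You can check it through anisotropy and by changing the loading and salt.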